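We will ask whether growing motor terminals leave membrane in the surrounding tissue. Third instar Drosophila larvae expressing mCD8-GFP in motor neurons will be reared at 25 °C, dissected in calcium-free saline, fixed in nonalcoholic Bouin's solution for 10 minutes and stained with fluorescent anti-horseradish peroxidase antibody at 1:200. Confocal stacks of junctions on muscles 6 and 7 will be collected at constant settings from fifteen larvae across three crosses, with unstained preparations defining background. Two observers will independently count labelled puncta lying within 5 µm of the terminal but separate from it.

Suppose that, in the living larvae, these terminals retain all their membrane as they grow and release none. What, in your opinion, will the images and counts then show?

With nothing released in life, any separate puncta would have to arise during preparation or detection. Tearing or fixation blebbing could produce some, but a substantial count would require fragments to break off routinely around otherwise intact junctions. These boutons are embedded in the muscle's folded membrane, calcium-free saline limits contraction, and Bouin's fixes proteins quickly. Larval fillets are well suited to this treatment, so I would expect occasional fragments, mostly near visibly stretched or cut tissue.

The fixative does matter for your choice of channel. Bouin's was developed for conventional histology, where preserving a fluorescent protein was irrelevant, and its acids can greatly weaken native GFP fluorescence. Anti-HRP recognises carbohydrate epitopes on neuronal glycoproteins, which tolerate this fixation, and its fluorophore is added afterwards. It should therefore outline the terminals even if GFP is dim. You would need anti-GFP staining only if you wanted a dependable second membrane label.

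Antibody aggregates, or small boutons joined by necks too faint to see, could also be scored as detached objects. Unstained preparations will not reveal either. However, anti-HRP normally shows fine connections well through a stack, and aggregates should be sparse and just as common on muscle away from the terminal. Neither is likely to create a dense halo within your 5 µm zone.

Under your supposition, I expect continuous, sharply outlined strings of boutons on muscles 6 and 7, with essentially clear surrounding tissue. Counts should be at or near zero, with occasional stray specks and no substantial enrichment beside the terminals. The procedure is unlikely to manufacture a convincing appearance of shedding.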